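Two Acinetobacter cultures diluted to the same density look interchangeable, but they need not be. Bacteria from a static starter make much more biofilm on glass than those from a shaken one, probably because accumulated signals have readied them to attach.

Undamaged cereal leaves are not interchangeable either. Those picked in late winter predict plant survival better in a freezing test than newly hardened ones, possibly because frost conditions their membranes. Both materials remember circumstances that the assay no longer contains.

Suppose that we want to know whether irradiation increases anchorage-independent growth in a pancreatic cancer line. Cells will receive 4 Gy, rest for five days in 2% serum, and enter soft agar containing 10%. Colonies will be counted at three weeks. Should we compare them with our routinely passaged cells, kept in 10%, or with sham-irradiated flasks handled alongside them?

The holding period can establish a state that survives replating. It acts as our starter culture or winter weather. Routine cells would mix its effect with that of radiation, possibly hiding a gain. Sham flasks are better, but if they are weakened, they could flatter the irradiated cells.

Colorectal LS174T cells scarcely form colonies after five days in 3% serum, even in agar containing 10% serum. This is unexplained, and only a reason to check our line.

1. Pilot unirradiated cells after five days in 2% and in 10%.
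2. If they grow equally in agar, use matched shams alone.
3. Otherwise, run sham and irradiated arms at both levels from seeding.
4. Plate equal viable numbers in triplicate, and confirm that full-serum shams grow.
5. Report irradiated minus sham efficiency separately for each serum level.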